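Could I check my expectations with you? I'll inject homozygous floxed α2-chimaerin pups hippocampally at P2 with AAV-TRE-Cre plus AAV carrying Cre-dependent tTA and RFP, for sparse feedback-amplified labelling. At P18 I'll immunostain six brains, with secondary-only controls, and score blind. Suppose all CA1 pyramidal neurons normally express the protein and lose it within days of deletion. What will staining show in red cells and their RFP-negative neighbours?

A cell turns red when a little leaked Cre unlocks tTA and RFP. The tTA then drives much more Cre, so red cells should delete both floxed alleles efficiently. Sixteen days leaves room for the viruses to express, the loop to fire and the protein to clear.

Could that same leak knock out neighbours without turning them red? Such a cell would need to recombine both chromosomal alleles on unamplified Cre alone. If it carries the reporter, usually in several copies, recombining just one can start the loop, so it should generally turn red before losing both alleles. Cells that received only the Cre virus lack that readout, but they also lack amplification, and co-injected viruses largely reach the same cells. The labelling is sparse precisely because Cre rarely reaches an effective level unaided. Hidden knockouts should therefore be too rare to change the pattern, and your stain reads the protein in each neighbour directly.

I would expect α2-chimaerin to be absent, near the secondary-only background, in nearly all red CA1 pyramidal cells, with perhaps an occasional recently activated cell retaining some. Nearly all RFP-negative neighbours should stain normally, so the red cell bodies will appear as scattered gaps in a positive pyramidal layer.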